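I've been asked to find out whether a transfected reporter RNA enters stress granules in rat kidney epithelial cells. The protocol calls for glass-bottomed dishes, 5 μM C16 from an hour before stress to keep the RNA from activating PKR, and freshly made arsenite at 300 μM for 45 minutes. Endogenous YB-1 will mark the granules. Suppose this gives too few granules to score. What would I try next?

Stale arsenite is everyone's first guess, but mine will be fresh. What catches my eye is an inhibitor included on the assumption that it does only its advertised job. A compound can also disturb something else the readout needs, and the damage then gets the wrong explanation. Guanidine, used to inhibit the yeast chaperone Hsp104, can stop colonies growing at room temperature, possibly through sterol synthesis, making a dispensable chaperone look essential.

My assumption would be that C16 is harmless because arsenite works mainly through HRI. Faced with empty cells, I might decide that PKR matters after all, or that my reporter can't be recruited, when the protocol had removed its destination.

In these cells, that C16 pretreatment does largely abolish granules, with eIF2α phosphorylation intact. The kinase diagram could never have told me so. As with actinomycin D, HuR and TIA-1 spill out of the nucleus, and such proteins probably soak up the mRNA that would otherwise condense, though the link is only a correlation.

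So before raising the arsenite, I'll compare C16 with vehicle, both with and without stress. I'll check phospho-eIF2α and measure each cell's nuclear-to-cytoplasmic HuR ratio, looking for a drop with the drug. If the reporter really needs PKR silenced, I'll deplete PKR genetically and leave out the C16.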